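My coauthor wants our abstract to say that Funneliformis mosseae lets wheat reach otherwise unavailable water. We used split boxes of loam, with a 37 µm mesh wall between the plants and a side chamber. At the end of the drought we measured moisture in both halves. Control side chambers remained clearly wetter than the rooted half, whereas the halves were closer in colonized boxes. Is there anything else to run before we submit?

Yes, measure what the wall does alone. Drying loam can lose contact with mesh, so your "unavailable" water might have reached roots in an undivided box.

Run evaporation tests on saturated, fungus-free cores with and without a mesh layer, placing tensiometers above and below its level. Use the retention curve to express rooted-half moisture as an upper reading, then turn the matching lower readings into two expected chamber moistures.

If controls fit the mesh expectation and colonized chambers fit the undivided one, report that restored flow suffices as an explanation. Your coauthor's claim requires further drying.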